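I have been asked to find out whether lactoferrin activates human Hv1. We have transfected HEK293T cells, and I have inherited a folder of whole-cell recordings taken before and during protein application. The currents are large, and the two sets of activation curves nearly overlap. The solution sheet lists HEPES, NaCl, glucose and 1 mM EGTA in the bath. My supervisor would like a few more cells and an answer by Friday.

Overlapping curves arise when a protein does nothing, but also when the bath has already pushed gating as far as the protein could. External EGTA alone moves Hv1 activation roughly 40 mV negative in these cells, enough to hide even albumin. More cells in that bath would settle nothing.

I will therefore screen in 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, without chelator or added divalents. First I need the half-activation voltage in four pH-matched conditions: plain bath, lactoferrin, 1 mM EGTA and both. Albumin in plain bath will be my positive control.

What if lactoferrin works only without EGTA? It could be removing inhibitory zinc, or it could be binding a channel whose gating EGTA saturates. I would then try H140A, which binds zinc poorly, since an undiminished response there argues against zinc removal. I would also test S3–S4 loop mutants and measure association by FRET against an unrelated protein of similar mass. How chelators shift gating is unsettled, so I should allow that both mechanisms may contribute.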